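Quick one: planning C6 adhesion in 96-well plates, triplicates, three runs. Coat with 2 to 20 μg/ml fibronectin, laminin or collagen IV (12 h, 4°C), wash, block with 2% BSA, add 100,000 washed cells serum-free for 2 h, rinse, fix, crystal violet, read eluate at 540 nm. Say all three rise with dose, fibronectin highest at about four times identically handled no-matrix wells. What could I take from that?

Let's start with what this assay was built for: adherent cells such as fibroblasts, on purified proteins adsorbed to plastic. It relies on cells gripping matrix through a rinse, sticking poorly to albumin and taking up dye roughly in proportion to their number. C6 is an adherent, integrin-bearing line that fits well, and washing the cells and omitting serum removes competing serum fibronectin and vitronectin.

Could the BSA be shaping our result? If it supported some attachment, we would see that in the no-matrix wells, which receive the same block. As matrix dose rises, there is less free plastic for albumin to occupy, so adhesive BSA would not explain three rising curves. It might mask a little matrix at the lowest doses, but that would lower the signal. To create the whole pattern, the matrix proteins would have to act merely by spoiling the block, which is implausible with BSA at 20 mg/ml, at least a thousand times the coating concentration.

We should also consider crowding. Putting 100,000 cells on about 0.32 cm² gives roughly a packed monolayer, so the best wells could approach a ceiling. That would compress the differences at the top, but we still see dose dependence and a fourfold window, so the assay has useful range. Finally, equal coating concentrations need not give equal numbers of accessible sites, because these proteins differ in size and adsorption. That matters only if we try to turn the ranking into receptor affinities.

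So we can take the result at face value. All three proteins support dose-dependent C6 attachment without serum, and fibronectin is the most effective under these coating conditions, retaining about four times as much stained cell material as BSA-blocked plastic after two hours. The plan supports that conclusion as it stands.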